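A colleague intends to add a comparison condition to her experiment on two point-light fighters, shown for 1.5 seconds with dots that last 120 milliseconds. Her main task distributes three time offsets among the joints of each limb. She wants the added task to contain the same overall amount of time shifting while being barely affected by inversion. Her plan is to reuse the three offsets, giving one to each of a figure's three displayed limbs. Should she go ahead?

Yes, the plan suits her purpose. Shifting intact limbs causes trouble when an experimenter is relying on it to reveal an inversion cost. With brief displays of fighters in short-lived dots, it gives about equal thresholds upright and inverted, and that can be misread as an absence of biological motion processing. Obtaining the cost calls for different offsets within each limb, which her main task already has.

For the added task, however, she wants little effect of orientation, and her displays are the very kind for which whole-limb shifts provide that. Large shifts remain detectable both ways up, so there will be thresholds to measure. Reusing the offsets also gives her the match she needs, since the tasks differ only in which joints share an offset.

She should invert both alternatives together, find the offset spread giving 75 percent correct in each orientation, and take each observer's inverted-to-upright ratio. She can expect averages near one for the comparison and near two for the main task. I recommend adding the condition as proposed.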